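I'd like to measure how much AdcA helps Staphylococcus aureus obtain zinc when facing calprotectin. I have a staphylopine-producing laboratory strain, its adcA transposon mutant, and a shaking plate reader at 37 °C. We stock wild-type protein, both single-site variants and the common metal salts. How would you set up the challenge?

You're asking about one nutrient with a protein that withholds several. It's tempting to give the others back, but restored nutrients can act on the very uptake systems being compared.

Choosing the zinc-only variant gives back manganese and iron. These appear to hinder staphylopine-mediated zinc uptake, although that is an inference. Your mutant could then struggle even where native calprotectin would reveal no defect, and you'd overrate AdcA.

Make the measurement with wild-type protein, and don't add excess manganese, which could recreate the problem. Use 38% tryptic soy broth in buffer with about 2 mM calcium and 1 µM each of added zinc and manganese. Titrate until the parent is strongly inhibited, comparing strains as fractions of their untreated growth. If you also run the variants, use equal concentrations and report them as distinct metal conditions. A defect confined to the zinc-only protein would point to the freed metals.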